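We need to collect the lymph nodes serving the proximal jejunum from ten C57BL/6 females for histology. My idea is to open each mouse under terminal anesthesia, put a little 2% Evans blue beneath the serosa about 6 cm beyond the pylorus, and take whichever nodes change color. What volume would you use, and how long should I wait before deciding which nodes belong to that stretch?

Use 10 µl and wait 1 minute, but change the tracer to AMI black Chinese calligraphy ink. In mouse intestine, 2% Evans blue spreads so far along the wall, lymphatics and nodes that you cannot cleanly assign a node to your stretch. Chicago blue does the same. The AMI ink stays local and reaches the draining node within seconds.

Order that exact product, because Pelikan India ink sits at the injection site without visibly draining. The contrast rests on a visual comparison of one product of each kind, so it does not vouch for other calligraphy inks.

Work under non-recovery isoflurane with your approved analgesia, and lay the gut on a moist cloth, rewetting it every 2–5 minutes. At 6× magnification, slide a 29G needle horizontally under the serosa, bevel up, and inject the ink as supplied. A small pocket tells you that you have stayed out of the lumen. Repeat the injection if none forms.

Follow the black lymphatics, take a photograph at 1 minute, and fix the one or two marked nodes in separate cassettes.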